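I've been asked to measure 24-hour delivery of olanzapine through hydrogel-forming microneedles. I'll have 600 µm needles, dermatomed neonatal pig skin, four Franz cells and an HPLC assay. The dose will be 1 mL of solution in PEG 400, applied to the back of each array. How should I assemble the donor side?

What strikes me is that something merely pushed into place must then spend a day under liquid. Surviving preparation says little about surviving immersion, and a piece that leaves unnoticed gets misread. Aerogel implants can slip off microscope slides during staining, possibly through poor contact, leaving a gap that looks as though the body absorbed them.

For me, the missing piece would be needles in skin. This hydrogel is known to swell on tissue water and scarcely at all in PEG 400. An array that comes out early would deliver nothing, and I might blame the drug.

A weight with holes in it is tempting, but it can allow exactly that escape. I'll use a rigid steel grid instead, with about 60 mm² open so that solution reaches the backing. It will sit on a 0.5 mm spacer around the array, which I'll pilot for swelling room. The order will be a 30-second insertion, grid, donor chamber, clamp and finally solution. When I open each cell, I'll check that the needles are swollen and still seated.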